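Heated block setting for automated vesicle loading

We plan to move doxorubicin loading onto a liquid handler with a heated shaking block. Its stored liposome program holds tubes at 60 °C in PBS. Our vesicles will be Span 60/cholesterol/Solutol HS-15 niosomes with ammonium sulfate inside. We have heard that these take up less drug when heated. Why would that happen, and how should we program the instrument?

The likely cause is that the hot membrane leaks and loses the gradient that draws drug inside. That explanation is unproven, but the loss itself is clear: 60 °C roughly halves entrapment in pH 9 Tris and lowers it slightly in PBS, where it is already poor. Expect the stored program to entrap about a fifth of the drug. Getting above half takes a change of both temperature and buffer.

These effects hold for unextruded vesicles at 45:45:10 by moles and 0.1 mg/mL drug, and probably extend to this extruded preparation.

1. Off the instrument, dry 120 µmol of Span 60, cholesterol and Solutol HS-15, at 55:35:10, from chloroform.
2. Hydrate above 53 °C in 5 mL of 120 mM ammonium sulfate. Sonicate, extrude through a 100 nm filter and let cool.
3. Gel-filter 1 mL into 0.1 M Tris, pH 9.0, collecting 5 mL.
4. Turn off the heater and let the block reach room temperature.
5. Have the instrument combine 900 µL of vesicles with 100 µL of 1 mg/mL doxorubicin in saline, then wait 60 minutes.
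6. Reserve some suspension and pellet the rest at 4 °C.
7. Dilute suspension and supernatant equally in 1:1 isopropanol and Tris, and read at 482 nm against matched standards. Percent entrapment is 100 × (1 − supernatant concentration/total concentration).

Unheated Tris gives about double the reading of unheated PBS, but about a third of the drug appears entrapped in Tris without any gradient, possibly through binding or precipitation. To claim gradient-driven loading, include no-gradient vesicles and vesicle-free drug, measuring total and supernatant drug before and after. A control that matches the sample, or a falling total, should make you suspect binding, precipitation or degradation.

Save a separate niosome program that runs for one unheated hour in pH 9 Tris.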